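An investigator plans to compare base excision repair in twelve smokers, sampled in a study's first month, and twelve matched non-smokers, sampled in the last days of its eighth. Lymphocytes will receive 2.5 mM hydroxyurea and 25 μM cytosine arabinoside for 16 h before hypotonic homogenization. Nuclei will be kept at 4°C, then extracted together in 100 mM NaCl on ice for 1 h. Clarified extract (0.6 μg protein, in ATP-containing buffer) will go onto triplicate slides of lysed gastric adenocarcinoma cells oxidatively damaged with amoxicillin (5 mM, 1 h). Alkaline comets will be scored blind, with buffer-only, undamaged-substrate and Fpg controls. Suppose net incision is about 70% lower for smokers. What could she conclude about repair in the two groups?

If the 70% deficit were misleading despite good controls, the fault would have to lie somewhere those controls do not reach. Buffer-only slides measure breaks already in the substrate, undamaged substrate reveals nonspecific nucleases, and Fpg confirms that the amoxicillin produced cleavable lesions. None shows whether a donor's repair enzymes survived until extraction.

The timetable makes that the central issue. Because all nuclei are extracted together, the smokers' samples will have spent at least seven months at 4°C, while the non-smokers' may have waited only days. Unfrozen nuclei are not stable over months. Glycosylases and AP endonuclease are subject to proteolysis, oxidation, unfolding and leakage, and microbial growth is possible. Loading 0.6 μg of each extract does not compensate, because inactive protein still counts as protein. A decayed extract would also look reassuringly clean on undamaged substrate.

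The loss needed is modest. Retaining 30% of activity after seven months corresponds to a half-life of roughly four months, and repair activity in a crude refrigerated preparation could easily decay much faster. Storage could therefore produce the whole difference, or even conceal higher activity in smokers. Season also differs between the groups and might affect repair through diet or sunlight, but it is a much less plausible source of so large a gap.

She could conclude only that the long-stored extracts incise less, with deterioration the likeliest cause. The result would not establish lower repair in smokers, and statistical adjustment cannot rescue it because storage time and smoking status do not overlap between groups. She should sample both groups in an interleaved schedule, snap-freeze nuclei or extracts promptly at −80°C, and include aliquots of a reference extract in each run. If the samples have already been collected, fresh blood from both groups is needed.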